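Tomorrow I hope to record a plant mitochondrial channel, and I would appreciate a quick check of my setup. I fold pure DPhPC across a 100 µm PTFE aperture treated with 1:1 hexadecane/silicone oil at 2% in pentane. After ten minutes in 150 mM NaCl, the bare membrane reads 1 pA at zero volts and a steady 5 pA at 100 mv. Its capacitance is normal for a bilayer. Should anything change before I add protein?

Judge the seal from its offset-corrected conductance: (5 − 1) pA divided by 100 mV is 0.04 nS. That meets the usual target of under 0.1 nS, and your capacitance rules out an oil plug.

Silicone in the pretreatment becomes a concern when DPhPC is blended with polybutadiene-b-poly(ethylene oxide), since those hybrids reportedly leak with it and seal with hexadecane alone. Your membrane is pure DPhPC, which works with either. Keep your recipe, repeat the baseline check on tomorrow's membrane, and add the channel as planned.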